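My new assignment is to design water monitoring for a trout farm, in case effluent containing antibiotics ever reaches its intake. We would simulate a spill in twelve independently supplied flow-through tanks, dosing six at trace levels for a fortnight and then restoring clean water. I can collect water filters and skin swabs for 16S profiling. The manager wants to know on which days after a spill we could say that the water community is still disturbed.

Above all, I need to compare the dosed water with untreated water from the same day, on every date I intend to report. In cool, rapidly flushed carp tanks, a low-dose shift can take two weeks to become clear, then becomes hard to distinguish from controls within a week of washout. I expect some similar rise and fade with trout, but must find its timing here before counting any day as disturbed.

First, I will sample all twelve tanks at baseline, mid-exposure, the end of exposure and one week into washout. I will freeze filters from intervening and later dates, and sequence them only where the first results leave a gap.

Second, I will equalise read depth, calculate Bray–Curtis dissimilarities, and set treated-to-control distances beside control-to-control distances for each date. I will run PERMANOVA with whole tanks permuted, remembering that twelve independent samples give an average R² of 1/11 by chance.

Third, I will follow the taxa depleted at the end of exposure. In carp water, Sphaerotilus can remain below baseline two weeks into washout, so a faded overall difference is not enough for me to announce recovery.

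Fourth, I will analyse skin separately, matching sample numbers for any comparison with water. Carp skin stays detectably different for at least two weeks of washout, and a significant swab result does not establish the water's state.

Fifth, I will try assigning status from the water itself, with spill history in its own column. Early ambiguous samples will be uncertain. Washout samples will be "recovering" if excess divergence or depleted taxa persist, and "no detectable disturbance" if they fall within the control range.

I will give the manager only those dates on which the water comparison supports a continuing effect, and explain that a later negative cannot exclude a past spill.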